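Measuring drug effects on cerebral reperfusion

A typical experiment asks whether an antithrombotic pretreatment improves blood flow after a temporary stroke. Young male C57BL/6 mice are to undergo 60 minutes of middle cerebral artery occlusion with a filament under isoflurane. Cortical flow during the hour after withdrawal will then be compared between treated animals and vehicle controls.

Coat the filament with collagen before surgery. Repeatedly dip heat-blunted 6-0 nylon in a 1 mg/ml suspension and air-dry it, depositing about 5 µg. Without this step, flow recovers spontaneously to some 85% of baseline, which can mask a drug's benefit. With it, recovery reaches only about one third of baseline. The shortfall can be reduced, since prior inhibition of cathepsin G improves reflow, although each new agent needs its own test. Coating also approximately doubles infarct volume, so provide care for a severe stroke and use coated filaments in both groups.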